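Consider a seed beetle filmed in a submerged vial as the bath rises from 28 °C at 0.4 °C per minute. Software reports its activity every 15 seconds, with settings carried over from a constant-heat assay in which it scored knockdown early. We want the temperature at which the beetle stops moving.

Recorded activity is movement plus noise, and the endpoint is the last bin exceeding a threshold. Missed twitches advance it. However, if each of n bins after coma independently exceeds the threshold with probability p, the endpoint is late with probability 1 − (1 − p)^n, however many twitches were missed. Warming water plausibly raises p above its static value, making overestimation likelier. The temperature error is 0.4 °C per minute of delay. Because p is unknown, reset the threshold using dead beetles on full ramps, and establish the error's sign by hand-scoring ramp videos.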